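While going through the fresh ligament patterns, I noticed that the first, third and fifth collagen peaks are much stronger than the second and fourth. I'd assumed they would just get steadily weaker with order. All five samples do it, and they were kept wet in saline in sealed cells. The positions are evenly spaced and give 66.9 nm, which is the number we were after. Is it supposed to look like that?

Yes, that is just how wet, native collagen should look, and 66.9 nm is a normal D-period for fresh ligament.

Each repeat contains a denser overlap zone and a less dense gap zone, each taking up roughly half the period. The electron density along the fibril therefore resembles a square wave, which has only odd harmonics. Because the real split is nearer 46:54 and there is finer structure within each zone, the even orders survive, but weakly. Your spacing comes from the peak positions, so the alternating heights don't affect it.

A few things are useful as you finish the analysis:

- Fit peak position in q against order number and take D as 2π divided by the slope. The intercept should be close to zero.
- Give less weight to the faint even orders, and to the first if it crowds the beamstop.
- Keep the ratio of second to third order peak areas as a hydration check. Drying usually strengthens the even orders relative to the odd ones and shortens D to about 64 to 65 nm, so it can reveal a leaking cell.

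Your pattern is good evidence that all five samples stayed wet. Go ahead and report 66.9 nm with the spread between them.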